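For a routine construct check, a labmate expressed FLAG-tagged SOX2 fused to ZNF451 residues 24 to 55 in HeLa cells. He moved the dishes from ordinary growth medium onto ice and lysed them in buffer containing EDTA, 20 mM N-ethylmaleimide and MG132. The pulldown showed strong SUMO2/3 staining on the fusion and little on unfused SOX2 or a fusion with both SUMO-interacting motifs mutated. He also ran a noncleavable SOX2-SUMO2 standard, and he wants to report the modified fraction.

He can use these samples as they are. MG132 becomes a concern when living cells spend hours in it, because modification by the fused module can then fall, probably as free SUMO2/3 becomes trapped on other proteins. Findings on this vary among labs, so any future pretreatment should be checked beside a vehicle well.

Here the drug first met the cells at lysis. In that cold buffer, N-ethylmaleimide inactivates the SUMO-conjugating enzymes and SUMO proteases, while EDTA removes the magnesium needed for SUMO activation. MG132 had no opportunity to redistribute SUMO. His negative control is also appropriate, since mutating both motifs avoids the activity that single mutants can retain.

The ordinary calculation applies. He should divide each lane's SUMO2/3 intensity by its FLAG intensity, then divide that value by the corresponding value for the standard. He can report the result beside both controls as an approximate modified fraction, noting that molecules bearing several SUMOs push the estimate upward.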